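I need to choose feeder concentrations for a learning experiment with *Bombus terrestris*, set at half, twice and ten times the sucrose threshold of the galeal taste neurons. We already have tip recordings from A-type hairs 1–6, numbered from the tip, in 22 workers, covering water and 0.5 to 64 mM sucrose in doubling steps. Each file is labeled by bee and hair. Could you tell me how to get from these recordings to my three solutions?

Hairs 4–6 give more spikes to pure water than hairs 1–3, and these are indistinguishable from sugar-neuron spikes. Since solutes quiet this firing, neither blank subtraction nor an additive hair-position effect corrects it, and any threshold error would carry into all three feeders.

Check the pattern in your water files, as its support is thin, and retain hairs 1–3 from each worker. Fit `spikes ~ factor(concentration) + (1|bee) + (1|bee:hair)`. Call the lowest concentration exceeding water after multiplicity correction T, note the step below, and mix 0.5T, 2T and 10T. The bees' behavioral detection limit may differ from T.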